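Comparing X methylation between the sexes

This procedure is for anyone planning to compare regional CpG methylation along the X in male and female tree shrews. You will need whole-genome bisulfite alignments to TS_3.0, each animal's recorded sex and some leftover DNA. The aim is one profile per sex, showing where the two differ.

1. Treat chromosome labels as provisional. Although TS_3.0 lists no Y, its X contains over a megabase of male-only sequence, probably misassembled Y.
2. Measure windowed DNA depth relative to each animal's autosomes, because chromosome averages conceal such blocks.
3. Retain uncovered sites, because absence from females is the signal.
4. Flag female-to-male ratios below about 0.3 as candidate Y. This is a starting threshold for bisulfite windows, and exceeding it does not rule out Y.
5. Confirm flagged regions by male-specific PCR.
6. Remove misplaced blocks before profiling, so that you compare sequence both sexes carry.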